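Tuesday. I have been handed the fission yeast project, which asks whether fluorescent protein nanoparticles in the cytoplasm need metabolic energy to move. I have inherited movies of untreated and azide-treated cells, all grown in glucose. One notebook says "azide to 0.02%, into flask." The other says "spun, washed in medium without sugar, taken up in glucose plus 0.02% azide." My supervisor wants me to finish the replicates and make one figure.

My first thought was to count both notebooks as replicates, but they may describe different cell states. In budding yeast, azide straight into the flask removes around two thirds of mRNP mobility, against around a third after washing. I would have guessed that washing added stress. Stronger acidification on direct addition may explain the gap, although that link is only correlative, and I cannot assume it carries over to my organism.

So I will sort the old movies by delivery, then divide a fresh culture between both routes. The washed portion gets five quick sugar-free washes, and both get 30 minutes in azide. I also need untreated, starved and washed-then-refed samples, with medium pH held equal.

I will film for a minute at half-second intervals, fit the first ten lags of ensemble mean square displacement for slope K, and calculate 1 − K(treated)/K(untreated). Each sample needs luciferase ATP, calibrated pHluorin and volume readings. Then I will fix one route for all remaining replicates. Before claiming energy dependence, I must see whether pH-matched sorbate or volume-matched salt slows the particles equally.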